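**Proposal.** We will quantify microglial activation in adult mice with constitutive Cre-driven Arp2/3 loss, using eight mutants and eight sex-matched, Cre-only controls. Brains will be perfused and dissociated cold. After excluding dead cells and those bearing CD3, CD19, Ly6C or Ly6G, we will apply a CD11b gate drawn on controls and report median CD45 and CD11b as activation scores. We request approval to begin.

**Review.** Many readers would query blood contamination, but perfusion and the exclusion panel deal adequately with that.

My concern is that healthy cells set the entry requirement for abnormal ones. Cells under strain can lose their characteristic markers, so a criterion that works perfectly in controls may reject the cells of greatest interest. In zebrafish larvae, streptavidin reliably outlines normal livers, yet older livers overproducing UHRF1 go unstained, probably through loss of specialised functions, and can be scored as absent.

Your control-derived CD11b gate could likewise remove the most altered microglia. The remainder would resemble controls, and you might conclude that the deletion does little.

Please revise both the prediction and the gate. After developmental Arp2/3 loss, microglia can stay CD45-low despite raised AXL, Galectin-3 and CD68, and can divide into CD11b-high and markedly CD11b-low populations. Neither median is therefore a sound activation score. This rests on one model, with no established mechanism, so measure the shifts yourselves. Display every CD11b level among live, single, CD45-positive cells passing your exclusions, with a fluorescence-minus-one control for background. If there are two populations, gate each within the CD45-low band. Replace the overall medians, which conceal a split, with each mouse's fraction low/(low + high) and both intensities within each gate.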